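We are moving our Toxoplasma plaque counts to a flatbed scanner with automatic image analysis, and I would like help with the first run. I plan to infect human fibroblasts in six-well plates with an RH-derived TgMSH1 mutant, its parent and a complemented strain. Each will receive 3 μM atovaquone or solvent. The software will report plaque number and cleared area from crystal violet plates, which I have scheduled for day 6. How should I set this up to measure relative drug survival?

Staining on day 6 is standard practice, but at that point both mutant and parent will have empty atovaquone wells. The scanner will report zero for each and miss a severalfold difference in survival. Move the treated plates to about day 12, when you can expect the mutant to reach around two-thirds of its drug-free count and the parent around one-sixth.

1. Seed equal inocula on confluent monolayers, sparsely enough for the software to resolve individual plaques. Include replicates and extra treated wells.
2. After 4–5 hours of invasion, change to atovaquone or matched solvent and leave that medium in place.
3. Give the solvent controls separate plates as insurance against merging, and fix them while their plaques are distinct.
4. Around day 6, take the extra wells to a microscope. At high magnification you may find groups of healthy-looking vacuoles that a scan would miss.
5. Fix all treated strains together at about day 12 with 100% methanol. Stain, dry and scan, checking some automatic counts by eye.
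6. Calculate each strain's survival as 100 × plaques in drug / plaques in solvent, and report both fixation dates. Use counts, because areas from plates of different ages are not directly comparable.
7. Retest survivors from an unstained, unfixed well to see whether resistant variants were selected.

Slow growth in the drug is the likeliest source of the late plaques, though the parasites could be resting until it breaks down. If you want to claim growth under sustained exposure, compare a single dose with regular fresh doses, including a control refed with equally aged drug medium. Plaques that arise only without fresh drug would point to regrowth after decay.

Book the scanner for day 12. Call the mutant tolerant if its survival exceeds the parent's, and credit the gene if complementation reverses that advantage.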